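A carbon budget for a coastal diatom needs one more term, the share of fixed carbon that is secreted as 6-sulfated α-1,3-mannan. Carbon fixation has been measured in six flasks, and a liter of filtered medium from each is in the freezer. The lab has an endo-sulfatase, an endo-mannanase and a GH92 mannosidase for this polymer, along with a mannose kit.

Most people would concentrate, desalt, digest and measure mannose. But signal requires both working enzymes and a detectable product. Concentration retains other polymers, which may stop digestion completely, so a zero is inconclusive and cannot enter the budget. Therefore, purify by anion exchange first: wash with 1.35 M NaCl, elute with 2.5 M and desalt. Digestion then yields mostly mannose-6-sulfate, so add an exo-acting mannose-6-sulfate sulfatase before using the kit. Subtract an undigested control and calibrate against digested pure mannan. Culture concentration equals eluate mannan mass divided by (fractional recovery × culture volume).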